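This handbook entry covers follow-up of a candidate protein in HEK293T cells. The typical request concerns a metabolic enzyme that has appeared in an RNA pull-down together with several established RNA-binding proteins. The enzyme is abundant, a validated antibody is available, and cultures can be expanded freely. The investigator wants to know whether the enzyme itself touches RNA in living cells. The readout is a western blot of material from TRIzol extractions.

Use standard 254 nm UV. Its low protein recovery is a problem in discovery work with scarce cells or a second enrichment, where 0.1% formaldehyde for 10 minutes gives much more material. Here cells are plentiful and the question is direct contact. Formaldehyde could capture the enzyme through a neighboring protein and leave that question unanswered.

1. Grow about 50 million cells each for UV, unirradiated and UV without RNase preparations. The controls show whether recovery depends on crosslinking and on RNA.
2. Wash with cold PBS, remove the liquid and irradiate the two UV samples at 400 mJ/cm². UV links proteins that are in immediate contact with RNA.
3. Lyse each sample in 1 mL TRIzol, add 200 µL chloroform and centrifuge. Keep the interphase through three separations in total, which washes away unlinked protein.
4. Precipitate with methanol and take up the pellet in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS. Heat for 20 minutes at 95 °C to solubilize it.
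5. After cooling, digest with 2 µg RNase A/T1 at 37 °C for two hours, then with a further 2 µg overnight. Omit the enzyme from the no-RNase control. Digestion removes the RNA that holds proteins at the interphase.
6. Separate again and precipitate the organic phase, because the released proteins now partition there.
7. Blot equal fractions for the candidate, with hnRNP C or SRSF1 to show that capture worked. Probe histone H3 and actin to reveal carryover.

A band that depends on both UV and RNase supports direct binding. Positive controls with RNA recognition motifs may show some signal without irradiation. A missing candidate band does not rule out binding, since some contacts crosslink poorly, so repeat with more cells and the same UV treatment.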